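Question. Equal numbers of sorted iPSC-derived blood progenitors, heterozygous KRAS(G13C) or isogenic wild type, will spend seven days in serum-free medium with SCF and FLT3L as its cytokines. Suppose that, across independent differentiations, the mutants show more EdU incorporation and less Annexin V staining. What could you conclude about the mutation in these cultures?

Model answer. Two genotypes share one medium, which can handicap whichever it suits less. With these cells, the known handicap depends on IL-3: when it is present, mutants can yield fewer cells than wild type, hiding the advantage they show without it. This medium contains only SCF and FLT3L, the very condition that reveals that advantage.

The ordinary reading therefore stands. Cycling and death are measured directly, whereas raised BCL-xL in survivors would not have shown that the population survives better. Laboratories report mixed results, so check that the planned differentiations agree, as you normally would. Then conclude that the mutation improves cycling and survival in SCF plus FLT3L.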